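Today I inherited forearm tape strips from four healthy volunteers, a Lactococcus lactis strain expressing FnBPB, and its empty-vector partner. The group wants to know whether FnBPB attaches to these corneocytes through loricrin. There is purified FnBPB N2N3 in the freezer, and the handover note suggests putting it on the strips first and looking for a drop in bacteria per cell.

I cannot count on that drop. FnBPB promotes aggregation, and its domain can leave adherence intact while producing clumps, even in plain PBS. Perhaps it links loricrin to bacterial FnBPB. That is unconfirmed, but I can compare how well immobilised domain captures my two strains.

My main blocker will be ClfB N2N3, which also binds loricrin. I will split each volunteer's strips among buffer and 6 µM ClfB, FnBPB, or nonbinding ClfA domain, scoring clumping alongside totals. If ClfB inhibits and ClfA does not, I can infer shared ligands, though not loricrin alone.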